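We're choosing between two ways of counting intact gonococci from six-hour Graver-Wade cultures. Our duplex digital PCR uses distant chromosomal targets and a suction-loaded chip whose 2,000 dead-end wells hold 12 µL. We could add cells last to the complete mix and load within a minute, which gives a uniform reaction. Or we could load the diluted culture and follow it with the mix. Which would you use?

Your options differ in whether the sample meets the reagents before or after it is divided up. That matters whenever an object is recognised by finding its parts together. Break it in a common pool and the parts drift to different places. Break it in its own compartment and they still register as one object.

Your object is a gonococcus, its parts are the two targets, and alkaline PCR reagents can lyse it. With the first option, expect some cells to disappear from the count and reappear as free DNA. Long fragments bearing both targets can still pass for cells, so the net error is hard to predict. Loading within a minute shortens the damaging contact without removing it.

I'd use the second. How much it gains numerically over very fast premixing isn't established, but it makes lysis by the mix harmless to the count, because each cell is already in its well.

Dilute in fresh Graver-Wade to roughly 250 colony-forming units in 2.5 µL, and load that alone, leaving the wells partly empty. Follow with 8 µL of cell-free mix containing 5 µL of 2x master mix. Seal with oil at once, and begin cycling with 10 minutes at 95°C.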